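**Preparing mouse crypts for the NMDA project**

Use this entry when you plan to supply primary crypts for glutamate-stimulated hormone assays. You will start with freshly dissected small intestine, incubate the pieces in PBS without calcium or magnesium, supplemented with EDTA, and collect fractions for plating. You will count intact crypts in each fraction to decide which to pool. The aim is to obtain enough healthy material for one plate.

Magnesium-free buffer can rapidly detach crypts that are already established on a culture surface, which matters when an assay needs them to stay there. This procedure starts from tissue, and detachment is its purpose. Use the usual Ca²⁺/Mg²⁺-free solution.

1. Open the intestine and rinse it in cold Ca²⁺/Mg²⁺-free PBS to clear the contents and wash away divalent ions.
2. Cut it into pieces a few millimetres long, so that the solution reaches the epithelium evenly.
3. Rock the pieces in PBS with 2 mM EDTA for about 30 minutes at 4°C to loosen the epithelium. Do not add magnesium, which would work against the chelation.
4. Replace the solution with fresh PBS and shake to free the crypts. Collect successive fractions, since the early ones tend to contain more villi.
5. Pass them through a 70 µm strainer to remove large fragments, and pool those richest in intact crypts.
6. Spin gently and wash to remove residual EDTA, then resuspend the crypts in complete medium and plate them.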